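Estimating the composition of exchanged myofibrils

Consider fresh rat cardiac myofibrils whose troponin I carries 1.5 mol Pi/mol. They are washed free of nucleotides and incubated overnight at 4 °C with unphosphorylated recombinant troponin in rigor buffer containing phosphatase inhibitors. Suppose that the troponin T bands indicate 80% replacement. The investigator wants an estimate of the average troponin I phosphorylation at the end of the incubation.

When fresh muscle undergoes exchange with ATP present, phosphorylation can exceed the level expected from dilution, probably because retained kinases act on the incoming troponin. These myofibrils, however, were washed free of nucleotides and kept in rigor, leaving any kinase without a phosphate donor.

The ordinary calculation therefore applies. Multiply the starting level, P, by the fraction of native protein remaining, 1 − f. Here, (1 − 0.8) × 1.5 gives 0.3 mol Pi/mol, all of it on residual native troponin I. A Phos-tag blot can confirm the estimate.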